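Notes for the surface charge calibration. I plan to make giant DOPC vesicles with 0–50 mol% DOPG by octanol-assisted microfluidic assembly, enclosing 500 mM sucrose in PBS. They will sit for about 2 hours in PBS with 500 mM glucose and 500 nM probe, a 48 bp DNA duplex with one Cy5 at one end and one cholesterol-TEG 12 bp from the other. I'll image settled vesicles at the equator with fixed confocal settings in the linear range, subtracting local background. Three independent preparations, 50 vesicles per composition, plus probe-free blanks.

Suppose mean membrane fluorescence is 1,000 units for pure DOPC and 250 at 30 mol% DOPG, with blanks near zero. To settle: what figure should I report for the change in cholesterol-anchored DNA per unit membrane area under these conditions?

Report a 75% decrease in cholesterol-anchored DNA per unit membrane area at 30 mol% DOPG relative to pure DOPC. That is a fourfold reduction, since 250/1,000 = 0.25.

Each duplex carries one dye, detection is linear and the blanks are near zero, so equatorial membrane intensity at fixed settings tracks the surface density of probe.

Could Cy5 be holding some of the DNA on the membrane by itself? Cyanine dyes do have some affinity for bilayers, but to shift this ratio, dye-only binding would have to rival cholesterol anchoring. A single Cy5 associates weakly and briefly, and here it is attached to a very soluble duplex with nearly 100 negative charges, at only 500 nM. Cholesterol inserts far more strongly, so the dye's share should be negligible at both compositions.

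The direction also makes sense, because anionic DOPG repels DNA approaching the surface, even with the screening provided by PBS. Calculate the ratio within each preparation, and quote the 75% decrease with its uncertainty across the three preparations.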